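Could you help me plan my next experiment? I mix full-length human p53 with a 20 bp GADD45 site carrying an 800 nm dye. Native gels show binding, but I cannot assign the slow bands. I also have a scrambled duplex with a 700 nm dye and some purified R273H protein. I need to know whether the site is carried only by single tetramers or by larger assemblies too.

Fix the complexes lightly with the labelled DNA present, then look for that DNA on a cold SDS gel. You might expect detergent to strip it off, since glutaraldehyde hardly reacts with duplexes, but short probes can travel with fixed p53. You thus get DNA content together with the size that native gels cannot supply.

Combine up to 2.5 µg protein and 250 ng total DNA in 50 µl for 15 minutes at 25°C. Give it 20 minutes in fresh 0.025% glutaraldehyde, add SDS sample buffer, and skip boiling. Run a 4–12% MOPS gel at 150 V and 4°C for about 3.5 hours. Scan both channels before staining for protein, then overlay.

Look for dye near 260 kDa, the single tetramer, and at steps of 200–250 kDa above it. Your scrambled duplex can label the single tetramer too, so judge specificity from the upper bands and from both probes competing in one lane. Include protein alone and R273H, which should give ladders without dye. Nobody knows what fraction of bound probe survives, so do not fit binding constants.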